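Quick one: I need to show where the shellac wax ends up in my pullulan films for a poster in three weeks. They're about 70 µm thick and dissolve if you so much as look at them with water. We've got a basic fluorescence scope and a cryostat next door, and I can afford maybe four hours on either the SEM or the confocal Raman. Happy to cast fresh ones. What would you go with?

I'd use the confocal Raman, since it distinguishes wax from pullulan without stains or water. SEM shows finer detail but mainly relief, so a fracture can show wax globules yet miss wax-rich layers.

Cut dry cross sections from your existing films with a fresh razor, mark the air side, and clamp them edge-on. Record both pure ingredients first, then map the full thickness in roughly 1 µm steps, using the wax bands near 1295 or 2850 cm⁻¹. Run past both faces, since wax may collect underneath as well as on top. Aim for three narrow strips, keeping the power low to avoid melting the wax. Use 785 nm if fluorescence is troublesome.

Book this week so you have time for a fallback: cast films with Nile red in the molten wax, then view dry-cut sections on your fluorescence scope beside a dyed, wax-free control, looking for bright bands at either face.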